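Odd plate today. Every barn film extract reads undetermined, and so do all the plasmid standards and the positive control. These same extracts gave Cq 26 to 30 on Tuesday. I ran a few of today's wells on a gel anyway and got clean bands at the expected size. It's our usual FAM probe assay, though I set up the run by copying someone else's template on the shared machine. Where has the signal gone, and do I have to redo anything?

The copied template probably has the wrong reporter or read settings. The bands show that the PCR worked, and losing the standards too points to detection. You may not need to redo anything, so save a copy of the run file and check these in order.

1. Make sure the reporter is FAM, with the right quencher, and the target is assigned to your wells. Many instruments record the other channels anyway, so you can correct this and reanalyse.
2. Check the passive reference. If it's set to ROX and your mix has none, change it to none and reanalyse. Reset any inherited manual threshold or baseline too.
3. Confirm that data collection was on during the annealing and extension step. If it was off, or the FAM channel wasn't read, there are no Cq values to recover.

The raw fluorescence plot is the quickest guide. Rising curves mean the run is recoverable, while missing data mean a rerun. If FAM was recorded but stays flat, suspect an omitted or wrong probe, and test a fresh aliquot on a few standards first.

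At worst, you'll need a fresh plate from the same extracts, with Tuesday's run as the template. Recycling today's plate won't give valid Cq values. Set up well away from where you opened those wells, as they're full of amplicon.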